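## Flat markers can depend on the base medium

In at least one human embryonic stem cell-derived neural stem cell line, serum-free medium conditioned by healthy-donor monocytes raises the fractions of cells positive for the early neuronal marker DCX and the glial precursor marker A2B5, compared with unconditioned medium. This happens when the stem cells are in KnockOut DMEM/F-12 with B27. In Neurobasal with B27, both markers stay flat. The proliferation marker KI67 falls in either base. Using Neurobasal alone, you could conclude that monocytes affect only proliferation and miss the differentiation response.

The base determines this difference, but whether Neurobasal hides a response or KnockOut DMEM/F-12 enables one is unresolved, as is which better reflects the brain.

## Later passages lose the A2B5 response

The A2B5 rise occurs below passage 10 but is absent at passages 20–30, where DCX still rises and KI67 still falls. Passaging is the likely explanation, although a difference between frozen batches remains possible. Older cells do not lose every glial readout: NG2 positivity after differentiation without conditioned medium rises with passage.

## Setting up the medium transfer

Condition serum-free medium for 48 hours with 2 × 10^5 CD14+ monocytes per 200 µl. Use either oligodendrocyte precursor cell spontaneous differentiation medium or KnockOut DMEM/F-12 with 2% StemPro Neural Supplement, 2 mM GlutaMAX and 1% antibiotic/antimycotic, without added EGF or FGF2. Avoid RPMI with 10% serum, which gives no monocyte-specific response in either base.

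Use neural stem cells below passage 10 in KnockOut DMEM/F-12 with 2% B27, 2 mM GlutaMAX and 1% antibiotic/antimycotic. Replacing B27 with 1% N2 keeps the response but makes wells much noisier. Treat for 8 days with 5%, 12.5% and 25% conditioned medium, alongside identically incubated cell-free medium. Change 80% of the medium on day 4.

This setup reads early markers and does not establish terminal differentiation. With other lines or patient monocytes, start here but compare both bases.

## Before accepting a flat result

Use the setup above by default. To check a flat result, give low-passage cells 25% conditioned medium, 25% cell-free medium or a known differentiation inducer, in both bases on one plate. Count total and marker-positive cells on day 8, since reduced growth or survival of other cells can also raise the positive fraction.

If conditioned medium raises DCX or A2B5, keep the low-passage cells, use a base that responds and report any dependence on it. If neither base responds, accept a negative result for these conditions only once the inducer works and the monocytes are viable.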